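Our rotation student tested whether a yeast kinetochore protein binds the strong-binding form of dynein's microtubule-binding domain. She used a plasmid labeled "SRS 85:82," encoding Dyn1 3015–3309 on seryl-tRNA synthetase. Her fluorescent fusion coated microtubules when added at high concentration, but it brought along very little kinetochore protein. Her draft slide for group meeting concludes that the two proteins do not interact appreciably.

The residue numbers undercut that conclusion. The 85:82 fusion begins at 3019. Beginning at 3015 adds four residues to one stalk helix, enough to produce the weak behavior of the 89:82 register, whatever the tube says. Well-coated microtubules offer little reassurance, because high concentration raises occupancy without making this a strong-binding construct. A real partner could still be recruited poorly.

I would have her remove the native stalk and attach Dyn1 3097–3220 directly to the helices of SRS. If the stalk could be part of the binding site, she should make 3019–3309 with K3077C and A3250C, oxidize the pair to a disulfide, and omit DTT and other reductants. Correcting the boundary alone will not give full strong binding.

Next she should measure microtubule affinity, looking for a graft Kd of around 1 µM. Her original fusion should be about nine times weaker, although that figure is loosely established. Finally, she should titrate each fusion against fixed kinetochore protein and compare recruitment at equal microtubule occupancy. Until then, the slide should say that the question remains open.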